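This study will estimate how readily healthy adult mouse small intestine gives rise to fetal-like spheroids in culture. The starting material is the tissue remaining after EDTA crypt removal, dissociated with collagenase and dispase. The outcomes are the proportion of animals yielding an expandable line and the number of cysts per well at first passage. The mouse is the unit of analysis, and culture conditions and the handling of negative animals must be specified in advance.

All digests will be plated in liquid EGF/Noggin/R-spondin medium on already solidified Matrigel. After one hour of attachment at 37°C, we will withdraw the liquid, overlay more gel, let it set, and add the same medium with 10 µM Y-27632. Suspending cells in gel bypasses attachment, even over a base layer. Direct embedding makes only about a third of animals productive, whereas we expect nearly all to be. Negative animals will trigger a review of seeding before any biological interpretation. As this expectation has single-laboratory support, a split-digest pilot will check it.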